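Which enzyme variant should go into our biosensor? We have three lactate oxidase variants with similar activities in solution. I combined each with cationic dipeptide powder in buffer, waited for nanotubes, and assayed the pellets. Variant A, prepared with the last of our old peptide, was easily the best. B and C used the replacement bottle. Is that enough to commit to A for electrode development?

Best answer: Not yet, because you may have ranked the bottles. Old powder can already contain nanotubes, whereas fresh powder may expose the enzyme to much more unassembled peptide. That form can be inhibitory even when the tubes are benign.

This is established for RubisCO, and may not hold for your oxidase. Give each variant buffer, newly dissolved peptide, or an equal concentration of purified tubes. A drop confined to newly dissolved peptide implicates monomer.

Then rerank them on one shared stock of finished tubes. Make it from 10–20 mM peptide, briefly sonicated and left for three days at room temperature with no enzyme present. Spin it down (about 400,000 g, one hour, 4 °C), throw away the monomer-rich liquid, and resuspend at a pH where your variants are anionic. Only now add equal amounts of each variant. After 16–20 hours at 4 °C, spin again.

Divide each pellet's total activity by that of its own matched soluble control. Choose A if it still wins, and does so with another peptide batch.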